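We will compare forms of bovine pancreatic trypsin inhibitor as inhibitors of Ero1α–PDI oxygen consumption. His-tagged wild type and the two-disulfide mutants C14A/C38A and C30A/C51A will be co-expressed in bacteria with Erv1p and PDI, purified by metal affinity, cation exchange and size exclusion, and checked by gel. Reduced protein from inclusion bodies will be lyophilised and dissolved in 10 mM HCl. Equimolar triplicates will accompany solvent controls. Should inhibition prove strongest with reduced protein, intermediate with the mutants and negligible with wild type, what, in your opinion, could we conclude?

You could conclude that inhibition increases as the trypsin inhibitor becomes less stably folded, consistent with non-native protein competing with Ero1α for PDI's substrate-binding site.

Reduced protein exposes the most hydrophobic surface. The two-disulfide mutants remain largely folded but are less stable, while wild type is exceptionally rigid and offers PDI little to bind. The mutants and wild type share their preparation, so wild type controls well for the tag and purification, and the solvent controls cover the acid. The reduced protein's free thiols would supply electrons and tend to increase oxygen consumption, so they do not readily explain inhibition. The ranking supports competition, although it does not itself locate the binding site.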